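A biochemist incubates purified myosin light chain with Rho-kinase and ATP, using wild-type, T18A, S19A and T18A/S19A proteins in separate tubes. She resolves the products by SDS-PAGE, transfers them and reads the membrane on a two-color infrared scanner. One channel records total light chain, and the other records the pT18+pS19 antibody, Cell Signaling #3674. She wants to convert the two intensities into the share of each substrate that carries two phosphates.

Begin with the species present. Let U, T, S and D be the amounts phosphorylated at neither site, T18 alone, S19 alone and both sites. They migrate together, so their signals add:

Phospho signal = aD + bT,

where a and b are detection efficiencies for that construct and assay. Reading the channel ratio as di-phosphorylation assumes that bT is zero.

In S19A, D is zero, but Rho-kinase can still produce T, and #3674 detects that product on membranes. In T18A and T18A/S19A, both terms vanish. Hence wild type and S19A should give bands, while the other two stay blank.

In native lysates, T is probably small, which would hide the second term. In immunofluorescence, S19A barely stains. Neither observation establishes that b is zero for another mutant or assay.

Because a and b are unknown, separate the species on a Phos-tag gel and probe for total light chain. The bands, reading upward, contain U, T + S, and D. Therefore:

Di-phosphorylated share = top band density / summed density of all three.

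The cross-reaction is known from cell lysates, so verify it here with a parallel #3674 blot, looking for S19A at the middle position.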